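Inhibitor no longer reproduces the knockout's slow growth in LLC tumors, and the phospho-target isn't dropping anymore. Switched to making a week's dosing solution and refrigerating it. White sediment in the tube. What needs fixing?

Your compound has most likely precipitated in the fridge, so the mice are getting a fraction of the intended dose. The sediment and the lost phospho-target response both fit. Degradation over the week is the other possibility, and fresh preparation fixes both.

1. Discard the batch and return to making it daily. To save time, weigh out daily portions or freeze single-use DMSO stocks, if your vehicle includes DMSO.
2. For a solution, dissolve the compound fully in the organic solvent, add cosolvent and surfactant, then add the aqueous part slowly and last. Check that it stays clear at room temperature throughout dosing.
3. For an intended oral suspension, such as one in methylcellulose, vortex and sonicate until uniform, then remix before each mouse.
4. Before repeating the growth study, give three tumor-bearing mice fresh drug and three vehicle. Collect tumors at the time after dosing that worked before, snap freeze them, and blot lysates made with phosphatase inhibitors.

If the phospho-target drops again, you can restart. If it doesn't, test the powder on cultured LLC cells alongside a new lot. To return to weekly batches, first confirm by HPLC that the concentration holds through day seven.

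Treat everything dosed since the switch as having unknown exposure, and don't count those growth curves as evidence against the target.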